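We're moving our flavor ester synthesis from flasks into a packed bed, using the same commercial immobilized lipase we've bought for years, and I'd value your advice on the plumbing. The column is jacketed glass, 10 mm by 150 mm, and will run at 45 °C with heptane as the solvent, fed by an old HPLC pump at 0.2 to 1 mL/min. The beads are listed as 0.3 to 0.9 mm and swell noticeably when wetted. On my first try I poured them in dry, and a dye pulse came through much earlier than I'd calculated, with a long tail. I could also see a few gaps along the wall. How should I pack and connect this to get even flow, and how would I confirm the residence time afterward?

Repack it as a slurry, since the gaps and early dye indicate channeling. Sieve out fines, swell the beads in heptane for an hour or two, then pour them into the half-filled column while tapping. Settle with downflow at 45 °C and lower an adjustable end piece onto the bed without compressing it.

Run upflow, with frits at both ends, short narrow PTFE tubing and heptane-compatible seals. Degas the feed and set the pressure cutoff below the glass rating.

Inject a nonadsorbing tracer such as dodecane, since dye can stick and tail, and follow fractions by GC. Take the curve's centroid and subtract the time measured without the column. Your 11.8 mL bed should give roughly 7 to 10 minutes at 1 mL/min, including pore liquid. An early shoulder means repack.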